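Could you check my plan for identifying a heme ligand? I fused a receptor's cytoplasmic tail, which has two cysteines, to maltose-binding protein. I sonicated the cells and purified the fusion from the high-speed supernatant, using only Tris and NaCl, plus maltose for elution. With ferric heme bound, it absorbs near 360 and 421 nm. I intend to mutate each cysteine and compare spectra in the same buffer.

Go ahead as planned. Ligand counts can mislead when a membrane fragment sits in a detergent that disrupts coordination, which is why those samples need comparing across detergents. Your fusion is soluble and has never encountered any, so one buffer will do.

Those bands suggest a thiolate opposite a nitrogen donor. Purify the wild type and mutants together, blank against elution buffer, and look for altered band shapes, because a ligand mutant may still carry heme. Verify that heme follows the protein through gel filtration, then confirm the thiolate by electron paramagnetic resonance.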